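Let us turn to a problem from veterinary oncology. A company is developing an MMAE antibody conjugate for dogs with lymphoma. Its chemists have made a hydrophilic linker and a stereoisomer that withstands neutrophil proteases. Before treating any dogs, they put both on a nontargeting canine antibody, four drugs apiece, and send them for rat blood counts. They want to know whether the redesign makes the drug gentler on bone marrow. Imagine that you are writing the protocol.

You might inject once and count a week later. But what does that measure? As far as we can tell, it mostly measures how hydrophobic the conjugate is and how readily cells take it up nonspecifically. These two are alike there. The harm from cleavage seems to accumulate, so you have to give it repeated doses and time.

Write down days 1, 8, 15 and 22. On each, five or six rats per group get vehicle or 10 mg/kg intravenously. Count neutrophils and reticulocytes before you inject on days 8 and 22, and once more on day 29, when you grade myeloid and erythroid cells in sternum and femur. Now circle days 22 to 29, because that comparison decides the matter. You are looking for two curves that begin together and then part, with the cleavable one lower and the slides agreeing.

Follow antibody exposure throughout, since rats may develop antibodies against a canine protein. And remember that this timing rests on sparse rat evidence. Whether dogs benefit needs its own test.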